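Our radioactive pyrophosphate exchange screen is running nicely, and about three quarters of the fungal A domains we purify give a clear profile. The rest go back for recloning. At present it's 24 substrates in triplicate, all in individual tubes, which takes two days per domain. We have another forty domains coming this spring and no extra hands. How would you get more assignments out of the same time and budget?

Keep the assay, but drop the triplicates from the first pass and move to 96-well format. Screen all 24 substrates once, then repeat only the best three or four in triplicate. That nearly halves the reactions, and three domains fit on a plate with no-substrate blanks and a positive control.

Before recloning silent domains, rescreen all 24 substrates by hydroxylamine trapping. Exchange needs the reverse reaction and trapping does not, so some may prove active, though how many is uncertain. Incubate 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM magnesium chloride and 150 mM hydroxylamine in 75 mM Tris, all at pH 8, for 16 hours at 30 °C. Add one volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, spin, and read at 540 nm against no-enzyme and no-substrate blanks.

Freeze substrate plates in advance, use a multichannel pipette, and wash the charcoal in filter plates, or spin deep-well plates if you lack a manifold. Validate with one known domain first. If counting vials becomes the bottleneck, borrow a plate counter or phosphorimager.

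You can also test each prep by exchange against four pools of six substrates first, and expand only the positive pools. Batch the proteins around each isotope delivery, too.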